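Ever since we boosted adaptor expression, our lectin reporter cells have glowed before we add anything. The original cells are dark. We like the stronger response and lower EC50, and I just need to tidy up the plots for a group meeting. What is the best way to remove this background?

People usually subtract it as spontaneous signaling, which overlooks the likeliest cause: the sensitized lectin is detecting the culture's own glycans. Grow cells for about 48 hours, letting old GFP fade, with a competing or nonbinding sugar (25 mM mannose or galactose for dectin-2). Measure after 16 hours of mock stimulation. A competitor-specific decrease that spares an unrelated pathway supports recognition, which needs checking for each lectin. Also compare the lines' maximal mutual information between dose and GFP. Subtraction cannot remove noise, and brighter, more sensitive cells may distinguish doses worse.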